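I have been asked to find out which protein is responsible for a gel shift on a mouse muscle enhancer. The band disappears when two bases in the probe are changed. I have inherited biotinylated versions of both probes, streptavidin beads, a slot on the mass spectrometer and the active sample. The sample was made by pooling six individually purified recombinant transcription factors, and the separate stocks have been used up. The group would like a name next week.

My first thought is to split the sample between wild-type and mutant beads and compare what elutes. Is there a reason to do more?

That comparison gets into trouble with extracts. Hundreds of nonspecific binders crowd the list, and a little of the true factor on the mutant beads makes it look like one more contaminant. With an extract I would consider passing each supernatant onto fresh beads of the opposite type, to preclear both halves and deplete the control of the factor.

But this tube was assembled from six purified proteins. There is no crowd to clear away, and I can inspect every candidate in both eluates. A second incubation would cost material that I cannot replace. One parallel pull-down will do.

1. I will confirm that a thawed aliquot still shifts the wild-type probe, and save some input.
2. I will load equal amounts of the two DNAs onto equal volumes of beads.
3. I will put the sample in gel-shift buffer and titrate poly(dI-dC), expecting such pure material to need little.
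4. I will divide it equally between the bead types and incubate for about an hour in the cold.
5. I will wash both alike, elute with increasing salt and locate the activity by gel shift, diluting the salty fractions first.
6. I will submit the active fraction, the corresponding mutant fraction and the input.

For each of the six, I will compare its signal in the two eluates. I am looking for a clear preference for the wild-type site, and a trace on mutant beads will not disqualify anything. If two proteins show that preference, they may bind as a pair. I will then translate the favored proteins in vitro, alone and combined, to see which reproduces the original band and its competition pattern.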